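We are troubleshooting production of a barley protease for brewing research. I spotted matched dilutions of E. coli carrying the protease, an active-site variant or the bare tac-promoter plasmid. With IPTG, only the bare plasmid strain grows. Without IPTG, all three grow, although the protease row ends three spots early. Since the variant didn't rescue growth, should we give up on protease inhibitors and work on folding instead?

Uninduced promoters still make some protein, and a little protease can cleave many targets. Your plate without IPTG is thus a low-dose test, and it suggests that proteolysis matters. Induction can conceal the difference by producing enough of a weakly active variant to halt growth.

Repeat with fresh, independent transformants at equal density, scoring protease against variant without IPTG, relative to bare plasmid. Confirm that the variant protein is made, and assay its remaining activity, because folding stress could also explain its induced defect. Keep inhibitors under consideration meanwhile.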